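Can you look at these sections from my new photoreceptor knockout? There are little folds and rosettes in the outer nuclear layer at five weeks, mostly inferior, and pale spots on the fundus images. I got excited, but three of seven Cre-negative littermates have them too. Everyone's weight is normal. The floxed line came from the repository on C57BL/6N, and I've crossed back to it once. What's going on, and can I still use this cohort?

From your description, this is very likely rd8, a recessive Crb1 mutation carried by C57BL/6N. Inferior folds, rosettes and pale fundus spots are its classic appearance, and affected Cre-negative littermates argue strongly against your knockout being the cause. Crossing back to 6N would have made many or all of the pups homozygous.

Genotype the cohort and parents for rd8 by allele-specific PCR or sequencing, using your existing DNA. Severity varies, so normal-looking mice may be homozygous too. If affected mice are not homozygous, test for germline deletion of your floxed allele, which can reach Cre-negative pups, and check that the selection cassette was removed.

You can still use the cohort to confirm deletion, validate antibodies and gather pilot data. Compare littermates of the same rd8 genotype, scoring blind at matched positions. Extra thinning in the knockouts, particularly in the relatively spared superior retina, is worth following up, although it could reflect an interaction with rd8. Any rd8 heterozygotes give you a cleaner comparison.

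For the definitive cohort, cross to C57BL/6J and select breeders free of rd8, which takes two generations. Check the Cre stock as well, so that it doesn't bring the mutation back.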